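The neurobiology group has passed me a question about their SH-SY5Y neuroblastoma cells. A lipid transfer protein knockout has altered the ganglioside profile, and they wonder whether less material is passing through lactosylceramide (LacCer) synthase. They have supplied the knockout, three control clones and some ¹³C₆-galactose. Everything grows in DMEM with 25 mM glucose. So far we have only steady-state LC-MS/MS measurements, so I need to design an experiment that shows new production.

The medium is my biggest decision. Removing glucose ought to enrich the tracer, but in fibroblasts even partial restriction reportedly gives much weaker labeling. A plausible explanation is that synthesis falls when energy and building blocks run short. This is only qualitative evidence from another cell type, so 25 mM glucose is my default, subject to a check.

1. I will pilot 0, 5 and 25 mM glucose for 24 hours, each with 2.5 mM tracer. I will assess labeled amount per milligram of protein as well as labeled fraction, since a small pool can be highly labeled. Restricted wells may give little signal, so I will not predilute them.
2. For the main experiment, I will start with about 100,000 cells per well in 12-well plates. Unless the pilot argues otherwise, they get fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose the next day, without being starved.
3. I will harvest the knockout and all controls together at 7, 14, 26 and 38 hours, because controls can differ among themselves. Each extraction gets 30–50 µg of protein and internal standards.
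4. I will set singly charged precursors to unlabeled m/z + 6.02 × n for n labeled hexoses. That means n = 1 for hexosylceramide, 1 and 2 for LacCer and GM3, and 1 through 3 for Gb3. Epimerization labels UDP-glucose too, so in fibroblasts M+6 alone understates labeled LacCer and GM3 at least threefold. Labeled amino sugars are a lower priority.
5. I will total labeled LacCer, GM3 and Gb3, since LacCer is continually used up. If these neural cells pass substantial label into more complex gangliosides, those belong in the total too.
6. Before interpreting anything, I will check that labeled product accumulates and whether M+12 predominates in labeled LacCer and GM3.

I am not measuring UDP-sugar enrichment, so my report will describe relative incorporation and make no claim about absolute flux.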